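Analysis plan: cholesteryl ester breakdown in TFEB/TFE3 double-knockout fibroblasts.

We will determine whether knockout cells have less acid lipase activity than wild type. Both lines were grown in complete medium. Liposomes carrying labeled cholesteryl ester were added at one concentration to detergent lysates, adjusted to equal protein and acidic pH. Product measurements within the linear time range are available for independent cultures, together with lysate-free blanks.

Exposure needs calibrating to internal load when living cells must internalize the substrate. Fed TFEB/TFE3 knockouts can accumulate less dextran and no detectable liposomal cholesterol, making failed delivery resemble a lost response. Findings vary between laboratories, so anyone extending this work to intact cells should measure uptake first.

Here the substrate was added to lysates, which removes the uptake step. We will therefore compare the lines at the same concentration. We will subtract blanks, calculate product per minute per milligram of protein, and report the genotype difference with its confidence interval, treating cultures as replicates.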